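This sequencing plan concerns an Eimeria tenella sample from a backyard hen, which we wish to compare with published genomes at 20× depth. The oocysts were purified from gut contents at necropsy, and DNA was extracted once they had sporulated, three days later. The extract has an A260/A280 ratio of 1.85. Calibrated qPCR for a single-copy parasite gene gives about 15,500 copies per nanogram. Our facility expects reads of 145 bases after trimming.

Library preparation will proceed now. Holding oocysts in dichromate for about five weeks helps when foreign DNA dominates a fresh preparation, but the qPCR value excludes that here. With a 53 Mb genome and its organelles, pure parasite DNA contains roughly 16,000 nuclear copies per nanogram, and this extract is close to that ceiling. We will take the nuclear mapping fraction from a shallow run and order 20 × 53,000,000 ÷ (145 × that fraction) reads, plus a margin for duplicates. Alignment and comparison will follow as usual.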